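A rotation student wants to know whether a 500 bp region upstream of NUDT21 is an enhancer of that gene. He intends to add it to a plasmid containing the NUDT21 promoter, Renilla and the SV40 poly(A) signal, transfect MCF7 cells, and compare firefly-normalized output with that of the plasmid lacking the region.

Would unchanged output rule out an enhancer?

No. With this promoter and cell line, enhancers can increase output from a weak proximal polyadenylation site while SV40 output stalls or declines.

What explains that difference?

Processing at the weak site probably improves. Whether enhancers achieve this through cleavage, elongation or termination is an open question.

What should he do before rejecting the region?

He should repeat his comparison with NUDT21's proximal site fully replacing SV40 and compare the two fold changes. He should also disrupt the endogenous region and measure isoforms in unstimulated and activated cells.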